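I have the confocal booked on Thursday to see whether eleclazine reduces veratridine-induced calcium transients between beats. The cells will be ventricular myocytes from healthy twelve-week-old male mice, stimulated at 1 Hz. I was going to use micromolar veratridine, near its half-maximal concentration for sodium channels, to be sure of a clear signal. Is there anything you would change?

Drop your starting veratridine concentration to 20 nmol/L. That gives unpaced transients within minutes in intact, paced mouse myocytes. The dose that upsets a cell need not match the one that modifies half its channels, and higher doses appear to cause permanent calcium overload, which could hide any benefit of eleclazine.

Before using your micromolar dose, test it against 20 nmol/L and vehicle in a few separate cells from one isolation, for a full-length run. Count extra transients and hypercontracted cells. On Thursday, use the dose that sustains events above vehicle while sparing the cells.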